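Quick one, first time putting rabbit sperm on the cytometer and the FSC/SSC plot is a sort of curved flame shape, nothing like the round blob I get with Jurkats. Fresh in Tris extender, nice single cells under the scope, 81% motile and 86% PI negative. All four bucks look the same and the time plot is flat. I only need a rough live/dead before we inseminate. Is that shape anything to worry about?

No, that shape is normal for sperm. Jurkats are roughly spherical and scatter much the same light whichever way they face. A sperm head is a flat paddle, so its signal depends on whether it crosses the laser face on, edge on or somewhere between. That spreads a perfectly uniform population into a curve or flame.

Your other observations fit with this. You have single cells under the scope, steady acquisition and the same pattern in four bucks. Having 86% PI negative against 81% motile is also what you'd expect, since some sperm have intact membranes but aren't swimming.

Draw a generous gate around the whole flame, leaving out the low-scatter debris, and read PI on about 10,000 sperm. Avoid tightening it around the densest part, because live and dead sperm can scatter a little differently and you could bias the result.

Rabbit semen does contain plenty of seminal granules, which can overlap the sperm gate and count as live because they don't stain with PI. Your close agreement with motility suggests they aren't adding much. If you later need a precise figure, add SYBR-14 and count only DNA-positive events.

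For a rough live/dead, what you have is enough, and those are good numbers for fresh semen. Save the settings and gate for next time, and go ahead with the inseminations.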